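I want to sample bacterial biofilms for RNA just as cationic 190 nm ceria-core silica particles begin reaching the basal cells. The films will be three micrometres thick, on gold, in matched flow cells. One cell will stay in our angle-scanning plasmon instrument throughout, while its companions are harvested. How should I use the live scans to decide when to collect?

Disturbing the optics during sampling needn't trouble you, because the monitored film is never harvested.

The difficulty is timing an event in a sample undergoing a second, competing change. A trigger that responds to both fires only once the event has overtaken its competitor, and so fires late.

The customary trigger would be a rising resonance angle. Yet that angle can slide downward for about eight hours whether or not particles get in, probably because matrix loosening outweighs their contribution. By waiting for it, you could label a late transcriptional response as the first one.

Take your cue from reflectivity at the dip minimum, which signals penetration earlier. Leave the waveguide feature aside, since it can vanish while you wait. Let angle and reflectivity settle, inject, and fit each dip as it comes, without rescaling. Establish the normal variation beforehand with particle-free films. Restructuring can also lift reflectivity, so use confocal imaging in a pilot to check that its onset matches arrival at the base. Then harvest when the control-corrected reflectivity stays above that variation over successive scans, even if the angle is still falling.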